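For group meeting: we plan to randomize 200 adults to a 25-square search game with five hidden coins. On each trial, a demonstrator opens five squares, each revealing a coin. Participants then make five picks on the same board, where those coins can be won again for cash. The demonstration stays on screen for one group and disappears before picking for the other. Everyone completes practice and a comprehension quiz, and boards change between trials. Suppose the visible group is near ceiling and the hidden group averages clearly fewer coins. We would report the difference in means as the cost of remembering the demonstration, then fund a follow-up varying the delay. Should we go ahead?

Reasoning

The first thing to establish is whether the task leaves room for a memory cost. Five random picks among 25 squares earn one coin on average, while perfect copying earns five. Five locations are around the limit of what adults hold in spatial working memory, so some loss is plausible even after a short delay. Someone who retains three locations and guesses twice among the remaining 22 squares earns about 3.2 coins. Lucky guesses therefore conceal only a small part of the forgetting.

The main rival explanation is that participants choose not to copy, because they believe the demonstrated coins are gone or prefer to explore. However, the demonstration reveals all five coins, so exploration has nothing to offer, and cash rewards copying. More decisively, the visible group is near ceiling under the same instructions, practice and quiz. Randomization makes it unlikely that misunderstanding or a taste for novelty is concentrated in the hidden group. Some people may invest little effort in memorizing, but that belongs to the practical cost of having to remember.

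Changing boards prevents participants from learning one fixed answer. Earlier boards may interfere with the current one, although that too is a memory effect. The ceiling could hide spare capacity in the visible group, but the reported quantity is coins lost on this task, and nearly perfect copying is a suitable baseline for it.

Precision also looks adequate. With 100 people per group and a standard deviation as large as one coin between participant means, the standard error of the difference is about 0.14. A gap of half a coin would be readily detected.

The interpretation is very likely sound, so go ahead as planned. Report the difference as the cost of relying on memory in this game, and fund the delay study, which can show how much of that cost grows with waiting.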